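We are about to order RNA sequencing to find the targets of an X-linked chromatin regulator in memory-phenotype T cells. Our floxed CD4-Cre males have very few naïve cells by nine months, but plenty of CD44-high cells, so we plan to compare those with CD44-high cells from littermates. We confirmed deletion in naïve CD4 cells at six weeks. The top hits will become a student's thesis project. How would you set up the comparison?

Your target list depends above all on whether the sequenced cells lack the regulator. When naïve mutants disappear, rare cells that escaped Cre can expand and fill the CD44-high pool. You could end up comparing two wild-type populations, missing real targets and mistaking the effects of lymphopenia for regulation. Your six-week check cannot exclude this.

1. Before ordering, sort naïve, CD62L+CD44+, and CD62L−CD44+ cells of both lineages from young and nine-month-old males. Test their DNA for floxed and deleted alleles.
2. For mixed samples, measure the floxed exon by qPCR against an unaffected locus and Cre-negative floxed males. Since the gene is hemizygous, r = 2^(−ΔΔCt) directly gives the fraction of undeleted cells.
3. Sequence only well-deleted subsets, with controls matched for age and subset. Young naïve cells may be your best material, but young CD44-high cells need checking too.
4. If the CD44-high pool retains the gene, report that mutants failed to persist or compete and were replaced. To find targets in true memory cells, immunize, delete inducibly after the primary response, and confirm deletion before sequencing.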